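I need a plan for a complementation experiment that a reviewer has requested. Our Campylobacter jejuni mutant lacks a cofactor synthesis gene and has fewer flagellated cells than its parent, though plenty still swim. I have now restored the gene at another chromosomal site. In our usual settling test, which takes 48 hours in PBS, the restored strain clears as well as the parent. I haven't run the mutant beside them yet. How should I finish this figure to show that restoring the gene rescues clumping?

You can demonstrate rescue only under conditions in which the mutant itself shows a defect. Cells with partly impaired flagella can settle like the parent in PBS, so your restored strain might clear even if the inserted gene did nothing. Plain Mueller-Hinton (MH) broth has the same weakness. Build the experiment around MH broth plus 0.002% Tween-20, with a 24-hour endpoint, because a slow mutant can catch up by the second day.

First, establish the defect. Grow the parent, the restored strain, an aflagellate control and preferably three independently made mutant clones overnight on MH agar. The extra clones guard against phase variation. Harvest into MH broth and prepare triplicate glass tubes at OD600 1.0, using 10 µL of 1% Tween-20 per 5 mL. Prepare parallel suspensions in PBS and detergent-free broth. You need that comparison because the recipe's support is limited to a single gene, and yours may behave differently.

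Withdraw the uppermost 1 mL at once for a baseline, blanking with the appropriate medium. Keep the remaining 4 mL motionless, in air at room temperature. Carefully withdraw the uppermost 1 mL at 24 hours and again at 48. Express autoagglutination as a percentage, using 100 × (baseline OD − later OD) / baseline OD. Should both parent and mutant clear on the first day, sample additional tubes sooner.

Next, lock the medium and timing, and collect the figure's data from fresh cultures. The aflagellate control should remain suspended, and the mutant should fall between it and the parent. Rescue means that the restored strain moves back toward the parent's value. If the mutant never separates from the parent, this measurement cannot answer your reviewer.

Finally, check the same strains by counting flagella under the electron microscope and measuring swimming in 0.4% MH agar, as other agars can mask poor swimming. Describe all the suspension media in your revision, including those that showed no difference.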